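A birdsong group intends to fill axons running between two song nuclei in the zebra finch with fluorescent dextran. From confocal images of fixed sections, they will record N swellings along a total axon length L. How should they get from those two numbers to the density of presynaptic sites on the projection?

An axon can swell without making a synapse, and make a synapse without swelling. If a fraction p of the swellings are synaptic, the count contains p × N real sites. If these are a fraction s of all sites, the total is p × N / s, giving a density of p × N / (s × L). Plain N / L assumes that the two errors cancel. Findings vary among laboratories, so the group should measure both fractions by electron microscopy of their own imaged axons, or report N / L as swelling density alongside the range that widely varied p and s would give.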